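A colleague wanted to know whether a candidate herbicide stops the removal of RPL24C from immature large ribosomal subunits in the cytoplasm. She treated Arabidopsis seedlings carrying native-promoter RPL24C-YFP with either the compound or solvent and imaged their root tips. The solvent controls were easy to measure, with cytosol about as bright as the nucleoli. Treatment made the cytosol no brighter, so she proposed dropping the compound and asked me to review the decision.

Cytosolic fluorescence comes from free RPL24C and particle-bound RPL24C together. When the starting signal is high, the bound share can grow with no rise in the sum. In Arabidopsis, even a genetic release block dims this reporter, although yeast and human precedent predicts brightening. Her images therefore cannot rule the compound out.

I recommended repeating the treatment with YFP-NOG1-1, which is normally nucleolar and is expected to leave the particle only after RPL24C does. She should first verify that its cytosol is dark in solvent controls. She should then image both groups at identical settings, subtract background from mean cytosolic intensity, and look for a gain beyond the variation among control roots.

Support for this reporter is limited and comes from knockouts, and the release order is borrowed from yeast. She will therefore need her own time course for a chemical. The compound might also strand NOG1-1 by disturbing another maturation step. Before naming its target, she should analyze gradient-purified cytosolic 60S fractions by mass spectrometry, normalize to total signal, and check that RPL24C, NOG1-1 and BUD20 are all enriched.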